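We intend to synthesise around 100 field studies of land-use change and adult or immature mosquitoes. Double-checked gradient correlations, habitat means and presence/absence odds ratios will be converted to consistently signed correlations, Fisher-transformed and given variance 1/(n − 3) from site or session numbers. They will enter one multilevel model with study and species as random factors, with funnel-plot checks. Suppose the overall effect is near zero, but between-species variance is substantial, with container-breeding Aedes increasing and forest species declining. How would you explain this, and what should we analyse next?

A mean near zero can arise when real responses run in opposite directions. Urbanisation and clearance supply artificial containers, warmth and human hosts for some Aedes, while removing the shade, natural larval sites and wild hosts that forest species need.

One concern is that 1/(n − 3) only approximates the variance of correlations converted from means or odds ratios, and overstates precision when sessions revisit the same sites. This can distort weights and inflate heterogeneity, but it does not change individual signs and is unlikely to sort species by breeding ecology. Another is that species may be confounded with study methods, since ovitraps, for example, favour container breeders. Selectivity would have to vary strongly with habitat to reverse a species' response, which is unlikely across many studies and methods.

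The likeliest explanation is therefore species turnover, with land-use change producing winners and losers whose responses cancel on average. The next analysis should be a multilevel meta-regression on independently assigned traits, particularly larval habitat, host preference and invasive status, with land-use type and life stage as further moderators. Adding phylogeny would help distinguish trait effects from shared ancestry. Group estimates should carry prediction intervals and be checked against original effect metric and site-based sample sizes. Comparing vectors with non-vectors would then address the public-health relevance.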